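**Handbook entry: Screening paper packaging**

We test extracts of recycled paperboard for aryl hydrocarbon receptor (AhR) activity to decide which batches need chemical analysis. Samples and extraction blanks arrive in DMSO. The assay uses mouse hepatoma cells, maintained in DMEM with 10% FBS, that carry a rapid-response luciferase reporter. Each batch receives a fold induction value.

1. **Seed a day ahead, but expose in warm calcium- and magnesium-free PBS.** Even dark-stored DMEM can raise reporter output a few hundredfold, concealing active batches. FBS dampens this too erratically to help.
2. **Pilot the doses and hold DMSO at 0.1%.** Toxicity, saturation and unequal solvent all distort comparisons.
3. **Prepare triplicates of vehicle, blanks, extracts and a known agonist, with and without 10 µM CH-223191.** Suppression by this antagonist supports AhR involvement.
4. **Remove the medium, rinse with PBS, and apply 100 µL per well of a 96-well plate.** Rinsing clears leftover medium.
5. **Lyse after four hours at 37°C, checking attachment and parallel viability first.** PBS lacks nutrients and loosens cells.
6. **Divide by the mean vehicle signal in the same fluid.** Each fluid has its own baseline.
7. **Retest priority batches in pure adult human serum.** Background stays low, but their order may reverse.
8. **Compare vehicle in PBS, serum and medium across days, with and without antagonist.** Supporting evidence is sparse, so confirm a low, stable baseline in our mouse line.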